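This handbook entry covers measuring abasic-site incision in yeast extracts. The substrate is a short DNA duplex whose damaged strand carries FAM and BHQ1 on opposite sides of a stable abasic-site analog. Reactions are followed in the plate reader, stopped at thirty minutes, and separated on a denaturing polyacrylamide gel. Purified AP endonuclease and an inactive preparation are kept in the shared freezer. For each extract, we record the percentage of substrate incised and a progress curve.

The substrate's quencher is BHQ1, and the bands are imaged after denaturing PAGE. Most of its quenching can disappear during the run, leaving uncut DNA over half as bright as an equal amount of product. A correction taken from the plate reader or a FRET distance would then overcount uncut DNA and greatly understate incision.

1. Run no-enzyme and inactive-enzyme lanes, because cleavage must be identified by mobility. If a bright upper band worries you, test quenching in solution before discarding the probe.
2. Scan before staining, since stain adds its own fluorescence. Subtract background from the product band, P, and the substrate band, S.
3. Load equimolar uncut and fully cut standards, and divide the cut signal by the uncut signal to obtain f. This step matters most, because it measures relative brightness after electrophoresis.
4. If you lack a fully cut standard, run an equally loaded, single-turnover time course with purified enzyme in buffer. For first-order kinetics, fit P(t) = Pmax × (1 − exp(−kt)) and S(t) = C + (S0 − C) × exp(−kt) with a common k. Use f = Pmax/(S0 − C), where subtracting the plateau C from the initial signal S0 excludes DNA that never reacts.
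5. Report 100 × P/(P + f × S), which puts both bands on one molar scale.
6. Confirm that P + f × S is constant at equal loading, since incision conserves FAM. Totals that climb with incision indicate too low an f. Declining totals indicate too high an f or lost material.
7. Subtract the inactive control from each plate trace, then scale it to the gel's thirty-minute fraction, because the reaction may be unfinished. Gel and solution rates in matching buffer should be similar.

Chemical modification of BHQ1 is the likely but unproven cause, and the effect's size is not well established across probes. Remeasure f whenever the substrate or gel protocol changes, and never apply it to solution readings.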